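Dear student,

Have you ever wondered where a marker's reputation comes from? Neurofilament-M is a traditional label for retinal ganglion cells. Yet in the young chick embryo, precursors of every other retinal neuron pass through a spell of making it, and anyone counting stained cells finds too many ganglion cells.

CD14, likewise, serves well for removing monocytes from an analysis of blood. In human liver, some vigorous T cells carry it, probably picked up from myeloid cells, and are thrown out too. Each rule fails among cells that its reputation never took into account. Now to your project.

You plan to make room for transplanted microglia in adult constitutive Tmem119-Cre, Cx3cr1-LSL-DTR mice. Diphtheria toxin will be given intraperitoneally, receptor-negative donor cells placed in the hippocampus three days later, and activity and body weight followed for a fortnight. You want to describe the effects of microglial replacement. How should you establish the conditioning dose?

You too are exporting a definition, from one organ to the entire mouse. Whatever else meets it is liable to be removed, and the consequences booked to your target.

Your equivalent of those liver T cells lives in the lung. Adult interstitial macrophages there express both drivers, and are depleted by 50 ng, roughly tenfold below the dose known to reduce microglia. Expect your conditioning to remove them. Whether that changes activity is unknown, but you could not credit everything to replacement.

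Unlike a cytometrist, you cannot regate afterwards. Begin with expression data from all organs, and collect those where both genes are active. Try 0, 50, 150 and 500 ng, including toxin-treated receptor-negative littermates. Examine brain and lung on days 1, 3, 7 and 14, since late samples alone can miss the loss. If no dose is selective, keep a 50 ng comparison group, once you have confirmed that it loses the lung cells and retains its microglia throughout.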